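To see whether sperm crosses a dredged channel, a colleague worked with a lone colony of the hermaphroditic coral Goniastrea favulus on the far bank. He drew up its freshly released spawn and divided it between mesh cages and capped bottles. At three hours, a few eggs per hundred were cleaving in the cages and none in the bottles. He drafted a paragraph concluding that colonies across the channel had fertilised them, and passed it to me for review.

Subtracting the bottles from the cages is routine, but here it could overstate outcrossing by the whole amount measured. This species can self, and its own sperm went in with the eggs. Blank bottles do not establish who fathered the caged embryos. Selfing may also start only after several hours, so an early count can miss it. That delay is thinly documented, and he should check it by scoring both treatments at three and six hours.

The essential revision is to genotype offspring. He should isolate embryos by the four-cell stage, rear them for about 36 hours, and type them at several hundred SNPs alongside the donor and the colonies that spawned with it. The paternity analysis must allow the donor to be the father. Selfed larvae will have only its alleles and about half its heterozygous loci, while outcrossed larvae will carry other alleles.

He can then multiply total fertilisation by the outcrossed fraction. Until then, his paragraph should call the count an upper bound that may be entirely selfing.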